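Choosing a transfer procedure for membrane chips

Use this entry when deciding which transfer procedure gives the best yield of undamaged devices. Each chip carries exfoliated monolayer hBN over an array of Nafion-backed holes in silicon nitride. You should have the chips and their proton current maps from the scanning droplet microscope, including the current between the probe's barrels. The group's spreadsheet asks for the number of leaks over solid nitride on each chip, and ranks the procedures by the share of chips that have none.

An undamaged chip can pass current over solid nitride. Protons can cross the monolayer at a wrinkle and follow the cavity beneath it to a hole, probably through trapped water. Counting every supported hotspot as a leak could therefore penalise a procedure that gives intact but wrinkled crystals.

1. Verify the layer count in each mapped area. Monolayers conduct readily, whereas four layers should be silent, so unequal thickness would distort the ranking.
2. Collect atomic force microscopy height and adhesion maps after Nafion coating, which itself creates wrinkles. Mark ridges a few nanometres high and tens of nanometres wide. Extend the images to adjacent holes, because a ridge may be fed from outside the current map.
3. Use settled currents, such as the last 100 ms of a 500 ms dwell, and compare the barrel currents at bright and dark pixels. This keeps transients and uneven wetting out of the count.
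4. Set the blank on flat support clear of ridges and rims. Conducting ridges would inflate it and could hide small leaks.
5. Overlay the maps and trace every supported hotspot. This step decides the ranking. Record activity that follows a ridge to a hole as probable channel transport, and leave it out of the leak column. Expect the line to be as wide as the meniscus, even though the ridge is narrower.
6. Investigate activity with no such connection for leakage or damage, since a channel does not explain it.
7. Plot separate log-current histograms for flat support, supported wrinkles, and wrinkled, rim and featureless areas over holes. Strained areas can be active without defects, and pooling obscures this.
8. Confirm that bare Nafion gives far larger currents and thick hBN gives none, to validate the measurement. Then rank the procedures using the revised counts.

Evidence for channel transport is thin and its reach is unknown. Trace each connection instead of applying a distance cutoff, and rescan doubtful lines if they would change the ranking.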